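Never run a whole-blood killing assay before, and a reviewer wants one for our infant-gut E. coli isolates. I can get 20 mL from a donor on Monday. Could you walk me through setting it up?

Collect into hirudin tubes, which preserve complement. Low-dose heparin is a fallback, but avoid EDTA and citrate. Confirm ethics approval and consent, keep the blood at room temperature, and start within two hours under BSL-2 conditions.

Grow all isolates identically to mid-log, wash, and dilute in PBS to 10^7 CFU/mL. If blood allows, test and report both LB and M9 glucose cultures, since LB alone can make some E. coli look more complement sensitive than they are in the gut. Add 25 µL of cells to 225 µL of blood in duplicate 2 mL tubes and rotate at 37 °C. At 0, 1 and 3 hours, lyse samples in 0.1% saponin, dilute and plate. Report log change from the inoculum.

Include K-12, a known resistant strain, uninoculated blood and heat-inactivated plasma as a growth control. Untreated plasma shows how much killing needs blood cells.

Check your OD-to-CFU conversion in each medium before Monday, and book two more donors, since killing varies considerably between people.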